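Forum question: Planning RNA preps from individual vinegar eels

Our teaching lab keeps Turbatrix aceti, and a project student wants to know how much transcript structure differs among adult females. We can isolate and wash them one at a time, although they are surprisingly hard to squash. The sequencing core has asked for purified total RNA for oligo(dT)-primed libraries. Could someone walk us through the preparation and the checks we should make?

Best answer: Smash each eel in a bead mill, directly in guanidine buffer, with no enzyme treatment beforehand. That last condition matters most. Nematode recipes often start with a warm soak in detergent and proteinase K, during which RNA can deteriorate badly. Nucleases acting during slow lysis are the likely culprit, though that is unproven. Milling or shredding afterward will not rescue it, and the soak offers no real gain in recovery.

Begin with three practice tubes of around 30 eels each. The evidence is narrow and concerns C. elegans, with integrity established only for pools, so regard these conditions as provisional.

1. Give each milling tube 350 µL of RLT, supplemented to 1% with beta-mercaptoethanol, and a 5 mm steel bead free of RNase.
2. Deliver the washed eel, or practice pool, in the tiniest drop possible. Make sure nothing stayed in the tip.
3. Without pausing, shake in a TissueLyser for 2 minutes at 20–30 Hz and ambient temperature. Reverse the rack and do it again.
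4. Give the tube 3 minutes at your microcentrifuge's highest speed and draw off the supernatant.
5. Either store that at −80°C or add a matching volume of 70% ethanol and proceed through RNeasy. Elute in as little as the kit allows.

Assess the practice RNA with both a fluorometer and a capillary analyzer, because degraded samples can have perfectly respectable concentrations. You want narrow ribosomal peaks and an RNA Quality Number no lower than 8. Visible bodies or scant RNA call for extra milling or finer beads. Smeared traces call for quicker handling and less warming.

Tell the core that single eels will probably fall below its dependable quality-control range, and extract a pool beside them. Finally, examine every female's cDNA size profile and coverage along genes. Short products and reads piled at 3′ ends can make damage look like individuality.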